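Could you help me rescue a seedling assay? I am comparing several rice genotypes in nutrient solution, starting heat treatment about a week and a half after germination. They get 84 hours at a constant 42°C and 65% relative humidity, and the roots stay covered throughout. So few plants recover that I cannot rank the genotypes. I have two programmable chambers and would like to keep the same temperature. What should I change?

Most people would first lower the humidity to cool the leaves. Over several days, that can kill more seedlings, because shoots lose water faster than even submerged roots supply it. Instead, run every genotype in both chambers, one at 65% and one near saturation, replenishing the solution daily. Expect more survivors in the humid one, and adjust the shared duration until survival is informative in both. An advantage that shrinks near saturation points to water retention, while any remainder suggests other protection. The evidence covers little genetic diversity, so let this comparison establish the effect in your plants.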